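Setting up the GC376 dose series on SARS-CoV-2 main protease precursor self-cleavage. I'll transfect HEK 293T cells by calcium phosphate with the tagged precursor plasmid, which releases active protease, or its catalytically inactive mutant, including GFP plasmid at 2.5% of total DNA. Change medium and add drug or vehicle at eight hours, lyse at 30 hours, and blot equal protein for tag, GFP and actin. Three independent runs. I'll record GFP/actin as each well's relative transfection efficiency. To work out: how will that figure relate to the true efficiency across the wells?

Your GFP/actin ratio depends on how much plasmid got in and on how much GFP those cells then made and retained. Delivery is largely finished when you change the medium at eight hours, so true efficiency should be essentially independent of GC376 dose. Most GFP accumulates afterwards, when the wells differ in protease activity.

That matters because calcium phosphate delivers both plasmids to largely the same cells. Active main protease cleaves host proteins, suppresses gene expression and can cause cells to round up and detach, so GFP can fall without being a substrate itself. Actin won't correct for this, since it is long-lived and also comes from untransfected cells. To mislead you, the suppression need only exceed ordinary variation between wells, roughly tens of percent. With active protease overexpressed for most of a day, a twofold or larger drop is plausible. The inactive mutant escapes this effect, and GC376 relieves it.

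GC376 toxicity could also lower GFP at the top doses. I would expect that to be minor over the useful range, and running the mutant through the same series would show it.

So expect GFP/actin to understate transfection efficiency in the active-precursor wells, most severely with vehicle, and to climb towards the mutant level as the dose rises, even with identical delivery. Don't normalize the tag signal to it or reject low-GFP wells, since that would distort the dose response. Split one precipitate per construct across the doses, and measure self-cleavage within each lane as precursor over precursor plus tagged product, provided both are detectable. If you need an efficiency check between constructs, count GFP-positive cells in parallel wells kept at a fully inhibitory, non-toxic dose.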